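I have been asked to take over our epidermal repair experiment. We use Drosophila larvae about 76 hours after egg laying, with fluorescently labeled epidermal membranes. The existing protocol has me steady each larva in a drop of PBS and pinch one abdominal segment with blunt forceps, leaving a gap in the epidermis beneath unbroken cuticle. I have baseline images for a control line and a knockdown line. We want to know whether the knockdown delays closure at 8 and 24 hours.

The cuticle stays unbroken in this assay, which settles my choice of medium. PBS causes trouble when a needle pierces larvae of this age, because the pressurized body regularly pushes gut and fat body through the hole. For that job, I would puncture under mineral oil and keep the animals in it on ice for ten minutes. A pinch gives the organs no exit, so I have no reason to change anything. I will pinch in PBS as written, return the larvae to food and measure the gaps at both times.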